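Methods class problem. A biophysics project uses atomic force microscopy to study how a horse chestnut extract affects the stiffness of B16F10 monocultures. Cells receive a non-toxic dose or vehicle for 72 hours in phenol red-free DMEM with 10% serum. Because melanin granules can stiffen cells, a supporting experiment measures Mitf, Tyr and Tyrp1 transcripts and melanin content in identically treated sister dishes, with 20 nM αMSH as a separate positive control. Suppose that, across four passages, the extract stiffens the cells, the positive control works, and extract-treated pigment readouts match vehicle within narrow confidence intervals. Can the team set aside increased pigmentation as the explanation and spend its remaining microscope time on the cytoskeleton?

The pigmentation explanation makes a definite prediction: cells stiffened by the extract should contain more melanin than vehicle-treated cells. The question is whether the supporting experiment could have missed such an increase.

Transcripts alone would be insufficient, because tyrosinase is also regulated after translation and an early rise in Mitf could have subsided by 72 hours. However, melanin itself was measured, and it is the material proposed to cause the stiffening. An insensitive assay or unresponsive cells could give a false negative, but the response to αMSH shows that these cultures can increase pigmentation and that the assay detects it. The narrow confidence intervals also matter, since they limit any undetected increase to a small one.

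B16F10 pigmentation varies with passage and culture conditions, and the tyrosine in DMEM supports melanogenesis. Those influences are shared by identically treated sister dishes and their vehicle controls, and the result holds over four passages. Phenol red is absent, so it cannot interfere. Colour carried over from the extract would tend to inflate apparent melanin, and would have to cancel a real change rather improbably to produce agreement with vehicle alongside three unchanged transcripts.

Existing granules could conceivably move beneath the probe without any change in total melanin. That would be redistribution, however, which is a different hypothesis from increased pigmentation and itself depends on cytoskeletal transport. Nothing in the stated results points to it, so it does not justify more pigment experiments.

The risk that increased pigmentation explains the stiffening is therefore small at this dose and exposure time. The team can set it aside and spend its remaining microscope time testing the cytoskeleton as planned.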